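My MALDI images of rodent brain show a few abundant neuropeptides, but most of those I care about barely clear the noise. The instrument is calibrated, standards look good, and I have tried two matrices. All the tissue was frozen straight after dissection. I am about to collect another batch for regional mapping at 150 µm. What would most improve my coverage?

Heat-stabilize the next batch while it is fresh. Your targets are probably being digested by peptidases, which survive even prompt freezing, and no matrix can restore a cleaved peptide.

At a constant interval of no more than one minute after decapitation, start heating each whole brain in a conductive stabilizer at 95 °C. Finish its structure-preserving cycle before freezing and storing at −80 °C. Expect many intact signals to double or better, with minor tissue damage that your resolution tolerates. Confirm against unheated brains that fragments weaken as their parents strengthen.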